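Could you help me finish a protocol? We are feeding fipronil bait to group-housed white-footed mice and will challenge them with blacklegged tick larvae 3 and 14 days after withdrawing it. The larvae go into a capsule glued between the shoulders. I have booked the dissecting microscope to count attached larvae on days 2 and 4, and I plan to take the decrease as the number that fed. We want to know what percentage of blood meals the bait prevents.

Your endpoint needs to be the replete larvae you collect from each mouse. The decrease in attached larvae tends to overstate efficacy. Many feeders are never seen under the microscope, dead larvae stay in place, and late or newly visible larvae cancel out departures. A treated mouse can therefore show no decrease while dropping fully fed ticks.

1. For each challenge date, use about ten treated mice and ten concurrent controls, with 40 larvae apiece.
2. At infestation, move each mouse into its own wire cage over a water moat. Search the water twice daily from that day through day 4, continuing while live larvae are feeding. Record flat and replete larvae separately.
3. Calculate efficacy as 100 × (C − T) / C, where C and T are mean replete larvae per control and treated mouse.
4. Hold each mouse's replete larvae for about eight weeks, then repeat the calculation with molted nymphs to capture later deaths.
5. Treat the mouse as the replicate, and report how many mice yielded any replete larvae. One animal that ate little bait can supply every survivor.
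6. Measure plasma fipronil sulfone in every treated mouse, since shared bait hides individual intake. Compare concentrations with replete counts to locate the protective level.
7. Confirm that every control yielded replete larvae. Compare the fraction of applied larvae accounted for in each group, because unequal losses can distort efficacy.

Keep the microscope booking to document larvae that died attached. When protection is incomplete, subtraction may run roughly ten to twenty percentage points high, enough to make a partly effective bait look perfect. The evidence for that size is thin, so do not use it as a correction. You can check the gap by calculating both figures for your own mice. Performance in the field will need its own test.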